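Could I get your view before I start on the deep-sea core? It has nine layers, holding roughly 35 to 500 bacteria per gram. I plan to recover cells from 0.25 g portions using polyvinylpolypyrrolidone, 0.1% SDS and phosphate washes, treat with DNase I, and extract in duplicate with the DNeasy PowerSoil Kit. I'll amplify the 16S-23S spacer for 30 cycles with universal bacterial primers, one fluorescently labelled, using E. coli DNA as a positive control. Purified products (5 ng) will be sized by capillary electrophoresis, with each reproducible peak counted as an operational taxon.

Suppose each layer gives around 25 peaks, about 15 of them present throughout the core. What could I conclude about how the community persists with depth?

At face value, 15 of 25 peaks running through every layer suggests a core community that survives burial. But how much template is there? A 0.25 g portion holds only about 9 to 125 cells before washing and extraction losses, so each PCR may receive a handful of genomes, or none. Kits and PCR reagents can easily contribute that much bacterial DNA or more, and universal primers will amplify it.

Would your safeguards catch that? The DNase acts before the kit and PCR reagents are added. Duplicates share those reagents, so contaminants would be reproducible, and E. coli only shows that amplification works. Meanwhile, so few real cells should give patchy profiles. The same 15 peaks everywhere is just what a common background would produce.

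I'd carry several sediment-free blanks through the entire procedure, add no-template controls, use much more sediment, and sequence the products to compare samples with blanks. As planned, you couldn't conclude that anything persists with depth, because the shared peaks may well come from your reagents.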